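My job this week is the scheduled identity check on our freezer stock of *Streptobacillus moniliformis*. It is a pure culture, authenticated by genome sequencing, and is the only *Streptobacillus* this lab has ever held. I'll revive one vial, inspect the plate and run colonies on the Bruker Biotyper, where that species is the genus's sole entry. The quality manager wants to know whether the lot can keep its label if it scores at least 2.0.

First, when would that score mislead me? With only *S. moniliformis* in the library, a sister species can also reach 2.0, and supposedly specific 16S PCRs can pass it as well. This is known for one lineage with DB 5627. How often it happens, and whether newer libraries do it, remain open questions.

For an unknown from an animal, then, I'd write "*Streptobacillus* sp." and sequence about 1,480 bases of 16S. I'd look for 99.8–100% identity to the type strain, against roughly 98–98.6% for sister lineages. Next I'd join *groEL*, *recA* and *gyrB* and run a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates. The name would require a place inside the species' cluster. Any remaining doubt would go to genome-wide average nucleotide identity against the type strain, in both directions, with a boundary of 95–96%.

Findings vary from lab to lab, so if we began taking unknowns I'd also test our setup by sequencing several high scorers next to a confirmed control. Agreement would support those calls without proving that the library excludes relatives.

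This vial, though, comes from a pure stock whose genome has already settled its species, and we hold no sister species that could have been swapped or mixed with it. The false match requires such a relative to be on the plate. True *S. moniliformis* cultures are named correctly, so the score is good evidence that I've revived what we froze. More sequencing would only repeat what is on file.

I'll check that the growth looks pure, spot it with our normal calibration and controls, and read the result as usual. If it matches *S. moniliformis* at 2.0 or higher, I'll sign off the lot under its existing label.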